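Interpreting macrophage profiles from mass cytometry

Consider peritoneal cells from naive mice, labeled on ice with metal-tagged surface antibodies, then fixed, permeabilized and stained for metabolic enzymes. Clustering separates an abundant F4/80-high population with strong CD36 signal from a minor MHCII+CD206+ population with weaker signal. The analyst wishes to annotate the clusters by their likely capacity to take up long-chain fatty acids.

Whatever the detector, an antibody applied to cold, intact cells reaches only exposed receptor. MHCII-high macrophages raise their surface CD36 within 20 minutes at body temperature, plausibly through trafficking. Annotation by CD36 counts therefore inverts the order here: the dimmer, smaller MHCII+CD206+ cells accumulate more BODIPY C16 than the residents.

Begin instead with the intracellular channels. For each animal, compare the clusters for catabolic CPT1A and SDHA and for anabolic ACC1 and G6PD. Provisionally assign higher uptake to the catabolic cluster. Next, consult any available transcript data, in which Cd36 and Pparg should also favor the MHCII+ cells. When enzymes and transcripts agree, give them precedence over the surface channel.

A mass cytometer cannot read fluorescence, so confirm the annotation by flow. Expose live cells to 5 µM BODIPY C16 for 20 minutes at 37 °C, including TMRM and MitoTracker Deep Red. Expect greater potential at similar mitochondrial mass in the high-uptake subset. Confirmation matters especially in inflamed samples and other tissues, because enzyme abundance does not always track mitochondrial activity.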